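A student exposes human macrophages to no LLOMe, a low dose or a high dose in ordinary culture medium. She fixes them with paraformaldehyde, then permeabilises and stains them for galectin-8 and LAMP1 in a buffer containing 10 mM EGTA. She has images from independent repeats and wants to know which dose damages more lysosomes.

Question 1. When can a chelator make galectin-8 misleading?

Recruitment can require local Ca²⁺ leakage, so loading living cells with BAPTA-AM can hide persisting damage. Galectin-3 then becomes the damage marker, with galectin-8 scored separately.

Question 2. Could her chelator have that effect?

No. The EGTA arrived after fixation, when recruitment was over and galectin-8 was already crosslinked in place.

Question 3. How should she compare the doses?

She should count galectin-8-positive lysosomes per cell as usual, subtract the untreated mean, and compare doses paired by repeat. She needs no additional marker.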